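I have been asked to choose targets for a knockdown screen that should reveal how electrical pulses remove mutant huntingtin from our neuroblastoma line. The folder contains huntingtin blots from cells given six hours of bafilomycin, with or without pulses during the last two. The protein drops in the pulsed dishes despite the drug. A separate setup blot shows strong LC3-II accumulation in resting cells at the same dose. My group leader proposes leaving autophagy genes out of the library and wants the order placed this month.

Dropping those genes assumes that autophagy was blocked while the huntingtin disappeared. All I know is that the drug works in resting cells. Electrical stimulation can erase most of the LC3-II buildup that marks a bafilomycin block, so the setup blot could be falsely reassuring. A screen cannot find genes I never ordered, so I need to settle this first.

I will plate the huntingtin line in four arms, giving vehicle or bafilomycin with either sham or pulses. If there is room, I will add empty-vector cells, since overexpression can alter the response. The drug stays on for all six hours, with pulses in the last two. Every dish gets lysed as the pulses end, because a recovery period could let LC3-II build up again and conceal the problem.

Across independent repeats, I will blot huntingtin and LC3-II against a loading control, with p62 as a less sensitive backup. After confirming that the drug raises LC3-II under sham, I will calculate:

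(pulsed drug − pulsed vehicle) / (sham drug − sham vehicle)

A value near one, with huntingtin still falling, would support giving autophagy lower priority. A value well below one, beyond replicate scatter, leaves the block unverified.

A low value would not prove autophagic clearance. It could reflect resumed degradation, fewer new autophagosomes, inactivated drug or injured cells. I would check viability, measure lysosomal acidity with a pH probe, and pulse drug-containing medium without cells to see whether it still works on fresh ones. Then I would try another dose, lysosomal protease inhibitors or ATG7 depletion, checking each under pulses too.

The evidence for this interference is thin, and those follow-ups are reasoned suggestions, so our own dishes must decide. Until a block demonstrably holds during pulsing, the autophagy genes stay in the order.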